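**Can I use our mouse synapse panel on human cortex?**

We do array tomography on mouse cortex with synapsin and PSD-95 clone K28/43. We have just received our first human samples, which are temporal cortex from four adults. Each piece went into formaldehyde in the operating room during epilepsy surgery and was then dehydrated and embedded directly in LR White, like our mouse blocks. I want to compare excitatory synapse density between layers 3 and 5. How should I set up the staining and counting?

Match the antibody to the tissue's history and processing first. For your blocks, that means keeping K28/43. This clone loses nearly all specific labeling in resin-embedded autopsy cortex, where you would screen its siblings K28/77, K28/74 and K28/37. It also gives heavy nonspecific labeling after osmium. Your samples were fixed during surgery and went into resin without osmium, and K28/43 works well in such material. You can follow your ordinary routine.

1. Cut ribbons of serial 70 nm sections. Include both layers in the block face if possible, so that they share the same staining conditions.

2. Run a short dilution series around your usual concentration on the human sections. Include a mouse ribbon as a positive control and a human ribbon without primary antibody.

3. Stain all four cases for PSD-95 and synapsin at the chosen dilutions, adding a nuclear stain. Image both layers with the same settings and align the stacks.

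4. Inspect the labeling. Most genuine PSD-95 puncta appear in at least two consecutive sections and sit next to synapsin, while nuclei should be essentially clear.

5. Mask lipofuscin, which is common in adult human cortex. It fluoresces in several channels and will also be visible on the ribbon without primary antibody.

6. Count PSD-95 puncta paired with synapsin, counting each three-dimensional object once. Divide by the volume analyzed, which is the analyzed area multiplied by the number of sections and by 0.07 micrometers.

7. Sample several fields per layer, average them within each patient, and compare the layers as paired measurements. Your sample size is four, however many fields you image.

As with any antibody-based count, confirm a lower density with a second clone before giving it a biological meaning. Nothing about these samples calls for replacing your antibody, screening a new panel or altering the fixation.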